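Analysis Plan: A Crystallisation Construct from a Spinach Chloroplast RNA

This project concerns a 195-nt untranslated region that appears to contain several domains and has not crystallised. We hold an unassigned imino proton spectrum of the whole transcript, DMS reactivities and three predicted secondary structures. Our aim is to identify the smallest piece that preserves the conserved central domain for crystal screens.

Spectra will determine the boundaries, because prediction and probing can overlook essential terminal residues. All samples will share one buffer and temperature, and lengths will include nucleotides added for transcription.

We will shorten both ends together in 10-nt increments down to the central domain. A pass requires no new imino peaks and retention of all core peaks, provisionally those seen at full-length positions in any shorter fragment.

Failure will not be a stopping rule, since deeper cuts can remove mispairing strands. Primers will be recombined to give asymmetric fragments at 10-nt spacing, including lengths below those that failed.

Intervals bracketing a spectral change will be scanned even when both neighbours fail. Starting from the shorter, we will move one end in single nucleotides, then attempt to shorten the other. Larger steps could skip the only usable boundary. Evidence for such sensitivity is narrow and comes from magnesium-free conditions, so the scan will establish whether it applies here.

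The shortest passing fragment will advance after an imino NOESY overlay with the parent and, if feasible, an activity assay. Spectral agreement will not be reported as proof of identical tertiary structure.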